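Labelling a living system is itself a treatment, so labelled controls may not represent the natural state.

In flies, a genetic line used to reveal neurons can apparently stunt their branches, possibly through toxicity. The shortened form recurs in brain after brain and looks like normal anatomy, because all those brains share the line.

In engineered heart tissue, a calcium sensor slightly weakens healthy muscle but strengthens muscle with a particular calcium-handling mutation, probably by easing stress. The deficit shrinks although both groups carry the sensor. Neither repetition nor matching removes such effects.

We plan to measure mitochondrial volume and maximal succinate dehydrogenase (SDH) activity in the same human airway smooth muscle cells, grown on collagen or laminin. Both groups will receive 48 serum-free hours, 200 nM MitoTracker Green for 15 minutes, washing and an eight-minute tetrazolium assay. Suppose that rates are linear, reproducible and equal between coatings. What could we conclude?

No group escapes the probe, so its influence would be invisible.

| System | Probe | Misleading result |
|---|---|---|
| Fly | Labelling line | Short branches |
| Heart | Calcium sensor | Small force deficit |
| Airway | Dye | Low SDH rates |

We could conclude only that stained cells have similar rates. Both values probably underestimate native capacity, and we cannot assume that they fall equally.

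This MitoTracker loading lowers maximal SDH activity even after extensive washing and with an artificial electron carrier. No correction factor is established, so remeasure unlabelled sisters on both coatings. For paired measurements, transduce for 24 hours with matrix-targeted GFP, which leaves activity detectably unchanged, and verify that with 20–30 cells per group. Use it on both coatings, since it yields higher volume densities than MitoTracker Red.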